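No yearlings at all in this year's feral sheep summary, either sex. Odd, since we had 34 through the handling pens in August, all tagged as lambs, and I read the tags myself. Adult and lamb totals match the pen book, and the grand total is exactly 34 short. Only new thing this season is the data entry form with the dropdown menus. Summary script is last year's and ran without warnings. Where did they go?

Most likely they are still in the data, under a label the script doesn't recognise. The dropdown probably stores something like "Yearling" or a numeric code where last year's script expects "yearling" or "Y". Filters, joins and factor conversions can all drop unmatched values without warning. Since adults and lambs match the pen book, the 34 haven't been moved into those classes.

Open the raw export and look up two or three tags you know were yearlings. What you find will tell you which fix you need:

1. If the rows are there with a new age label, recode it on import to the value the script expects. Check capitals, plurals and trailing spaces, and remember that a dropdown can store something different from what it displays. It may also split yearlings into new categories by sex.
2. If the rows are there but age is blank, the yearling option is probably missing or has no stored value. Repair the form, and fill in the ages by matching tags to last year's lamb records.
3. If the rows look just like last year's, count records after each step of the script and see where 34 disappear. Look particularly at any join to earlier tagging records, in case the form changed the tag or birth year format, for example by dropping leading zeros.
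4. If the rows are absent, look for an export filter or unsubmitted entries in the form's own database. Failing that, re-enter them from the pen book, after checking that one test yearling saves and exports properly.

In R, table(dat$age_class, useNA = "ifany"), with your own names substituted, will reveal either of the first two immediately. Run it before any cleaning, and look for a count of 34.

Once they are back, make the script stop whenever it meets an unknown category or the summary total differs from the number of animals imported. Check the other dropdown fields as well, since their codes may have changed too.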